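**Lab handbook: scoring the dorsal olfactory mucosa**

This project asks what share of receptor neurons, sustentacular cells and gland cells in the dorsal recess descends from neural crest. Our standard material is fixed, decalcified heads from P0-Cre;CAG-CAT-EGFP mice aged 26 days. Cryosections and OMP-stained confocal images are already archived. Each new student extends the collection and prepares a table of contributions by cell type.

1. Breed P0-Cre;ROSA26-lacZ first, because it reveals a neuronal subset. CAG-CAT-EGFP can miss these cells while labelling adjacent ones, even if you substitute Wnt1-Cre.
2. Test both reporters with germline Cre at 26 days. Unless nearly all marker-positive cells of a type are labelled, its negatives are uninformative.
3. Confirm recombination at your driver's stage, using stage-matched Cre for late drivers, because step 2 establishes only expression.
4. Immunostain both reporters beside Cre-negative controls, since unequal detection can mimic biological differences.
5. Survey widely, as labelling is patchy. Record fractions per animal, cell type and reporter, flagging labelled progenitors without labelled progeny.
6. Investigate disagreements by genomic PCR on sorted negative cells. Recombined DNA implicates expression or detection, whereas unrecombined DNA cannot rule out past Cre.
7. Verify positives with Wnt1-Cre on the validated reporter and look for local Cre, because labelling records Cre activity from any source.

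Laboratories do not all obtain the same pattern, so compare the reporters yourself before completing the table.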